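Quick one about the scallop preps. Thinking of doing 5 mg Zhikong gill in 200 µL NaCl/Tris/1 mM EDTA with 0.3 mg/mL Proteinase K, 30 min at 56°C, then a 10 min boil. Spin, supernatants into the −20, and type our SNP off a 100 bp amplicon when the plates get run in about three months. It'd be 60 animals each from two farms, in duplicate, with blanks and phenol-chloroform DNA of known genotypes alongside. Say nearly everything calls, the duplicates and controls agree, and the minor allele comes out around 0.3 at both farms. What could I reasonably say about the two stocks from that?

I start with what a quick digest and boil relies on. It is familiar from things like mouse ear clips, and it needs tissue that digests easily, releases few inhibitors and leaves no active nuclease behind. Scallop gill is thin and rich in nuclei, which helps, but it also carries mucus polysaccharides that can inhibit PCR. At 5 mg in 200 µL, diluted again into the reaction, that load should be modest, and the EDTA carried over is small beside the magnesium. Serious inhibition would show up as failed or discordant calls, which you would not be seeing.

Then I wonder about three months as a crude lysate. Proteinase K and boiling should remove most nuclease activity, EDTA and freezing restrain the remainder, and a 100 bp target tolerates heavy fragmentation. With thousands of genome copies likely per microlitre, the loss would have to be enormous to cause random allele dropout, and agreeing duplicates argue against it.

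Bivalves are also much more polymorphic than laboratory mice, so a variant under a primer could hide one allele in both duplicates. Nearly complete calling and correct controls make a common null allele less likely, and I would check the genotype counts for a marked heterozygote deficit. Without one, I see no reason to distrust the calls.

So I would accept the genotypes and say that the SNP is polymorphic at a similar frequency in both stocks, with no detectable difference. With 120 allele copies per farm, each estimate is about 0.30 ± 0.08, and the difference is about zero ± 0.12 at 95% confidence, somewhat wider if many animals are siblings. That argues against a large difference at this locus. It would not show that the stocks share an origin or are genetically interchangeable, since distinct stocks can easily match at one SNP, and that question would need a panel of markers.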